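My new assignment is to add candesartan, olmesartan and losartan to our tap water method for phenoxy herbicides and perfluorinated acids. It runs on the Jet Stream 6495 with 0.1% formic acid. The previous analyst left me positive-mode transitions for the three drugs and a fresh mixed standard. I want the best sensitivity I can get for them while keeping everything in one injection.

Peak areas arise from ions escaping the spray, and the additive affects that yield differently for each compound class. Although acid sounds ideal for making [M+H]+, substituting 1 mM ammonium fluoride can boost most sartans around tenfold on this source, far more than the few-fold I would have guessed. My negative-mode herbicides and perfluorinated acids should move only 20–40%. I will therefore start with fluoride. Because the evidence is sparse, I will run unsaturated replicate standards with both additives, flushing between them, and divide each mean fluoride area by its formic acid counterpart.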